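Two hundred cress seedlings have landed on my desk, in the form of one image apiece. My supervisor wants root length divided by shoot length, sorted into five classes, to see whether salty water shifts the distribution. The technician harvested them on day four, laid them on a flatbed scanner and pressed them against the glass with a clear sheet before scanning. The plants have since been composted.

The usual approach is to measure one image each, and its weakness is that anything tilted toward or away from the lens looks shorter. With freely oriented specimens, that can go unnoticed and push measurements into the wrong class, so I would want several views or broader classes.

These seedlings, though, were pressed against the glass. Both root and shoot already lie in the image plane, and another view would recover no length. I will trace each scan, divide root by shoot, and compare treatments using all five classes.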